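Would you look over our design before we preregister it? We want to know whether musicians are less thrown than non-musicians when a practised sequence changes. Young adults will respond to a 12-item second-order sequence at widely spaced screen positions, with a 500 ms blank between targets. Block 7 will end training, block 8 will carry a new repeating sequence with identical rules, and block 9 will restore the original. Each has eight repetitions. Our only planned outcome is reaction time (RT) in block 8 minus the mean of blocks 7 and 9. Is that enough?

Subtracting the neighbouring blocks is standard, but it blends the first disruption with any recovery that follows. In this design, anticipatory gaze can begin favouring the new sequence after about two or three repetitions, and begin returning equally fast. If RT follows, block 8's average understates the initial cost, and a slow start to block 9 reduces the contrast again. Musicians could be thrown just as hard, adapt sooner and receive a smaller score. How large any RT bias is remains unknown, so keep your outcome and preregister these additions.

First, plot median correct RT for every repetition in blocks 7 to 9, separately by group.

Second, calculate D for each person and block as RT in the first two repetitions minus RT in the last two. Adaptation is D8 − D7 and recovery is D9 − D7, where subtracting D7 allows for drift.

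Third, if early trials are meaningfully slower, try those as separate scores, together with an initial cost. That is RT in block 8's first two repetitions minus RT in block 7's first two. These scores are a first thing to try and have not been validated. Wherever block 9 serves as a baseline, leave out its repetitions until RT levels off.

Fourth, check split-half reliability before promoting the early score to primary outcome. For example, calculate it from two matched halves of the trials and correlate them across participants. Two repetitions give a noisy estimate that may include surprise and some adaptation. RT also cannot tell you which sequence someone predicts, which would take eye tracking.

Finally, fix the reporting rule now. Flat, well-estimated curves favour your original score as the more precise one. With curves too noisy to judge, retain it and state that it may understate the initial cost. With clear early slowing, publish both scores and state whether any advantage for musicians holds under each.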